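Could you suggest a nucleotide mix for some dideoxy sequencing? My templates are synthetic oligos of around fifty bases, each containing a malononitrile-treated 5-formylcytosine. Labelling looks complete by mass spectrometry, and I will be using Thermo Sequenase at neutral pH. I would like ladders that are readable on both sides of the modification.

Build the plan around getting G inserted at the modification. Its reputation for reading as T suggests feeding it A, yet your enzyme accepts either purine there, and A leaves it stalled, producing unwanted bands across all lanes.

First, prepare 150 µM dGTP, just 37.5 µM dATP and 75 µM of each remaining dNTP, scaling each terminator with its partner. Next, extend at 60 °C for two hours. Finally, inspect a terminator-free control, since experience with this recipe is limited. Strong residual stalling calls for a still lower dATP:dGTP ratio, provided no new stops appear.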